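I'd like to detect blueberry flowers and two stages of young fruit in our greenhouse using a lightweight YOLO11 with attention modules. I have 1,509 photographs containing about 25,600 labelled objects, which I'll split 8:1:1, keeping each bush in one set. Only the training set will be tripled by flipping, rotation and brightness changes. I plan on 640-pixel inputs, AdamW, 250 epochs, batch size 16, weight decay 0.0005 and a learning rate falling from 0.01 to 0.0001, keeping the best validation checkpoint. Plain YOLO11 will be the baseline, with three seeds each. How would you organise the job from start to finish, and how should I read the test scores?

A blueberry flower opens, drops its corolla and swells into fruit over days to weeks. Photography leaves it undisturbed, so its recorded stage is its real one. Transitional fruit can be ambiguous, but written labelling rules limit this, and both models face the same labels. Repeat views of a bush stay within one set, preventing leakage.

Memorisation over 250 epochs would matter if the retained model had already deteriorated on unseen bushes. That is unlikely with roughly 20,000 training objects, augmentation and a lightweight network, especially as validation selects the checkpoint. Late overfitting would mainly waste computing time.

The plan can proceed as written. Fix the stage definitions, audit the labels, split by bush with all classes represented, and augment only the training set, checking the transformed boxes. Train both models identically with three seeds, choose checkpoints and confidence thresholds on validation data, then evaluate once on the roughly 150 test photographs. Report mAP50, mAP50–95, per-class precision and recall, the confusion matrix and inference speed. Most errors will probably involve small, hidden or transitional fruit. The scores estimate performance on new bushes in this greenhouse, and attention has helped if its gain exceeds the variation across seeds and resampled test bushes.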